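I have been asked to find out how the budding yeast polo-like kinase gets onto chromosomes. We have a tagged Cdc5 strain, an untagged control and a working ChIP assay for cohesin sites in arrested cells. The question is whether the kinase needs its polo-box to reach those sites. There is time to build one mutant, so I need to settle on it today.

I will build W517F/V518A/L530A, which alters the peptide-binding cleft. The tempting choice is the phosphate pincer mutant, H641A/K643M, because it cripples phosphopeptide binding in vitro. In cells, though, I should expect it to keep half or more of its signal at cohesin sites, even though recruitment depends almost entirely on docking. I could end up chasing a second pathway for nothing. The cleft allele should bring that signal close to the untagged background. It cannot support growth, so I need a repressible wild-type copy to shut off before the ChIP.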